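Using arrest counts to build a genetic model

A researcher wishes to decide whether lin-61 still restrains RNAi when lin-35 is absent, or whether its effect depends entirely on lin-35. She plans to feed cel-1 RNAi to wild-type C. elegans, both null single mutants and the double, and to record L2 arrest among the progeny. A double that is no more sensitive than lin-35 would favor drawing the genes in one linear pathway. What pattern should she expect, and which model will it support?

Most people would begin with prolonged feeding on undiluted culture. This arrests nearly all lin-35 progeny, so the double cannot look appreciably worse, and the resemblance says nothing about a shared pathway. The usual next move is to seek 50% arrest in lin-35 and discard anything much weaker. That would discard the following protocol, which separates the strains well.

1. Match cel-1 and vector cultures by OD600, combine them 2:1 by volume, and seed plates. Prepare vector-only plates too.
2. Rear all four genotypes on OP50 at 20°C.
3. Feed first-day gravid adults on the test or control plates for 24 hours.
4. Transfer them to fresh plates of the same food for a 4-hour egg lay, then remove them.
5. Keep the progeny at 20°C and score L2 arrest when the same genotype on vector reaches adulthood.

Expect about 5% arrest in lin-35 and roughly half in lin-35 lin-61, clearly more than in either single mutant. Loss of lin-61 therefore increases sensitivity even without lin-35, which argues against an effect that runs entirely through lin-35.

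Dilution probably contributes to the low baseline, but much of the drop may come from the shorter, later exposure. Reproduce both before altering either. If adjustment is needed, run lin-35 on 100%, 67% and 25% cel-1 culture and vector side by side on one schedule. Near-complete arrest at 100% with little at 67% indicates a steep curve and calls for fine steps between them. High arrest at both calls for wider dilution or shorter exposure. Low arrest even at 100% with adult feeding points to the schedule, provided that the same food gives near-complete arrest when parents eat it from L1. If neither schedule works, check the clone and plates.

Build the model from the unsaturated comparison, and keep a baseline near the floor whenever the double stands clearly above both singles.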